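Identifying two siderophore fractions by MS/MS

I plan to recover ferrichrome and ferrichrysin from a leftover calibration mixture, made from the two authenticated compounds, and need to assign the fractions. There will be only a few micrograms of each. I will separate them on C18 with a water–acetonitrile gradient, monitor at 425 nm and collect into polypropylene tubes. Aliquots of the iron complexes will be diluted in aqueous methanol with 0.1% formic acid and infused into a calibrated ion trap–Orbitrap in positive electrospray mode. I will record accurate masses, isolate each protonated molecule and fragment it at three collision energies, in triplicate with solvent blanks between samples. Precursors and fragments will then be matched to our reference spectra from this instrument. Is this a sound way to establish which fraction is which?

For these fractions to be assigned wrongly despite good calibration and clean blanks, one compound would have to mimic the other in both precursor mass and fragmentation. Their structures make that difficult. Ferrichrome contains three glycines alongside its three modified ornithines, whereas ferrichrysin has two serines and one glycine. The protonated iron complexes should appear near m/z 741.24 and 801.26, about 60 units apart, so they cannot share a normal isolation window.

Adduct formation offers one conceivable route to confusion. The difference in composition equals one acetic acid molecule, so an acetic acid adduct of ferrichrome would match ferrichrysin in exact mass. However, the stated additive is formic acid, and such a weak adduct would readily fall apart without reproducing the ferrichrysin reference spectrum. Sodium adducts could reduce the protonated signal, but their masses are distinctive.

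Loss of iron is also unlikely to matter. These hexadentate hydroxamates bind ferric iron very tightly and should tolerate dilution in 0.1% formic acid. Any iron-free material would retain the mass difference between the peptides. Their shared iron-binding groups may yield similar fragments or neutral losses, but the assignment rests on distinct precursors as well as reference spectra from the same instrument. An unexpected isomer would matter in a culture extract, whereas this mixture was made from two authenticated compounds.

Incomplete separation or carryover would reveal itself as both masses in one fraction or as signal in the intervening blanks. Degradation during storage would generally change the mass. Quantity is adequate too: as a rough estimate, one microgram in 200 microlitres gives six to seven micromolar, ample for infusion. Detection at 425 nm suits the ferric complexes, and polypropylene is appropriate for collection.

None of these possibilities leaves a credible route to an unnoticed misassignment. The risk is very low, and there is good reason to be highly confident that the method will establish which fraction is which. Go ahead as planned.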